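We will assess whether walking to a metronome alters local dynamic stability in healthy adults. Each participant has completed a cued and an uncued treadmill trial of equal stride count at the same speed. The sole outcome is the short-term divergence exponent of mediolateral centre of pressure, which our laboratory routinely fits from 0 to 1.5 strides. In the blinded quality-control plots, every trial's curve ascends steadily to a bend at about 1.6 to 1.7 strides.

Divergence curves arise because initially similar gait states move apart until their separation approaches the extent of the movement itself. This takes under a stride for vertical force, up to about two for mediolateral pressure and longer for anteroposterior pressure. Fixed windows mislead when they cover different phases of different curves, and limits based on curve height are then useful.

Here, all curves come from one signal and bend together, shortly after our interval ends. We will therefore retain the 0–1.5 stride regression and compare cued with uncued slopes using a paired test.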